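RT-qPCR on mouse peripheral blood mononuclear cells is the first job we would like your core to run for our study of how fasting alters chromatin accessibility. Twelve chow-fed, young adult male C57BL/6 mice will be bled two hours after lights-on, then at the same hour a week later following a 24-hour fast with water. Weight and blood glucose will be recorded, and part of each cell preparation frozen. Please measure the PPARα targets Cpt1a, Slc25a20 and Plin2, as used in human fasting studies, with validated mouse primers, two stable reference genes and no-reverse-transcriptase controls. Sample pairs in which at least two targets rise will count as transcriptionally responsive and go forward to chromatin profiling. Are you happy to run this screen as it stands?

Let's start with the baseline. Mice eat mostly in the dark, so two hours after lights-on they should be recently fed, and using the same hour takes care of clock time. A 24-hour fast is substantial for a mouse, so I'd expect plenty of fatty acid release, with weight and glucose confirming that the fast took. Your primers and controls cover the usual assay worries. That leaves the markers themselves. You've borrowed them from people, and your rule only works if responding mouse blood cells raise them too. Fatty acid release makes that plausible, but doesn't guarantee it, and good primers say nothing about direction. If two of the three don't rise in mice, we'd be discarding properly fasted samples.

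I couldn't get any further from physiology alone. What's been found experimentally is that after a 24-hour fast, mouse mononuclear cells tend to show no clear rise in Cpt1a or Slc25a20, and Plin2 can actually drop. A better sign seems to be a fall in Srebf1, Insig1 and Scd1, which fits with lower insulin. That rests on limited evidence, labs don't all agree, and the reason for the species difference isn't known.

So no, I wouldn't use this rule to decide what gets profiled. Let's run your three targets and those three SREBP-1 pathway genes on the first few pairs, keeping all the chromatin material frozen, and see which way each moves across the group. We can then use whichever genes change consistently to confirm the response. A mouse that has lost weight and lowered its glucose shouldn't be excluded just because the human markers didn't go up.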